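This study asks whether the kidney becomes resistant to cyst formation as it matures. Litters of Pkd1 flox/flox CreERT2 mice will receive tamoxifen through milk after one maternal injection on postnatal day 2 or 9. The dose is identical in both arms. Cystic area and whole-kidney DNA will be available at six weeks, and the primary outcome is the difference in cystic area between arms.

Resistance will be inferred only at comparable deletion, because identical dosing can leave measured late deletion tenfold or more lower. Since supporting evidence is limited, each arm's Pkd1 deletion will be measured across several litters as 100 × (1 − R/R0), where R is the copy ratio inside/outside the floxed region and R0 is wild type. Persistent excised circles can depress this estimate, so calibrated recombined-junction assays will verify both arms. Day 9 assays will be sized for 1% deletion or less, merging digital PCR wells to obtain 100 positives.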